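When imaging G-quadruplexes (G4s), it is unsafe to assume that a destabilizer lowers foci counts. In cultured human cells that are pre-extracted, fixed and stained with azMultiTASQ, the destabilizer PhpC alone raises cytoplasmic foci roughly four- to fivefold, with a smaller, less certain rise in the nucleus. Asking only whether PhpC plus a stabilizer gives fewer foci than the stabilizer alone therefore mixes a shifted baseline with any change in the stabilizer's effect.

Prepare four conditions: untreated, stabilizer only, PhpC only and both. As starting values, give live cells 20 µM PhpC for 1 h, then add 2 µM pyridostatin or 20 nM QN-302 for 4 h. Process all samples identically and count nuclear and cytoplasmic foci separately, using fixed thresholds. Compare stabilizer alone with untreated cells, and the combination with PhpC alone. Stabilizers give smaller fold rises after PhpC, though this rests on ratios that a raised baseline shrinks by itself.

Repeat the design with γH2AX immunostaining, which reports DNA damage rather than G4 folding, and raise pyridostatin to 10 µM for a strong response. PhpC alone leaves γH2AX foci unchanged in these cells and roughly halves the stabilizer-induced fold rise, so direct comparison with stabilizer alone remains valid for this readout.

One possible explanation for the extra G4 foci is that PhpC promotes stress responses and translation-related processes involving G4s. Alternatively, it may gather RNA into granules that survive extraction and push counts toward a ceiling, in which case a smaller rise would not demonstrate destabilization. The PhpC-only control reveals the shift whichever cause is right.

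To check a different system, stain untreated and destabilizer-only cells side by side. If the baselines match, compare the combination directly with stabilizer alone; if they differ, compare both absolute and fold rises over each baseline and confirm with a second readout.

The rise is established for HeLa cells given 20 µM PhpC for about 5 h and stained this way. With other methods, using N-TASQ, QUMA-1 or the BG4 antibody, PhpC lowers G4 signal. Other doses, times, destabilizers and cell lines are untested in this assay, as is omitting pre-extraction, so treat their baselines as unknown until measured.

By default, include a destabilizer-only condition, judge each stabilizer response against its matching baseline, and pair the G4 counts with γH2AX.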